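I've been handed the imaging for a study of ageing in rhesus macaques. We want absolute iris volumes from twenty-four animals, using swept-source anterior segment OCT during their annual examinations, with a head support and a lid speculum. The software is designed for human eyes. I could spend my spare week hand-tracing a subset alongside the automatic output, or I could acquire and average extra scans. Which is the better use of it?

The measurement depends on an algorithm locating the far side of something that absorbs light. If the signal fades before the true boundary, the algorithm can settle on a false one, and will probably find that same false boundary in every repeat.

Macaque irises are heavily pigmented, and their margins rest on the lens as ours do. I therefore suspect that the volumes will come out small. Averaging would hide nothing and reveal nothing about that, and I'd be left with undersized values that looked dependable.

Tracing wins. In people, automatic outlines on clear scans routinely cut off the root and pupil margin, probably for these optical reasons, and understate the iris by 7-10%. I don't know the macaque figure, so I won't add the human 3-3.5 µL. I'll pick young and old animals, extend every slice to the ciliary body junction, pupil margin and posterior pigment epithelium, and get a second opinion on the outlines. If corrected minus automatic volume is steady, I'll use it as an estimated offset. If it shifts with age, I'll correct all twenty-four.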